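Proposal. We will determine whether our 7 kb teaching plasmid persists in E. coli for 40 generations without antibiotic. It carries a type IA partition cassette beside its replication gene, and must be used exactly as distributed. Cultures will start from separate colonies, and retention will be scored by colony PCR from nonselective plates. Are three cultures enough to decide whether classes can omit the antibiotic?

Review. Replicates that merely split one starter are the usual weakness, but yours begin independently.

I did pause over a spreading protein's loading site lying next to an essential gene. Such proteins can silence nearby DNA, so ParB may be undermining replication while it assists segregation. If you were judging the cassette itself, that could produce a false negative, and I would request flanking lac operators plus lacIq on the plasmid.

Your question, though, is whether this exact plasmid stays in the cells. Any loss that ParB causes is loss that the classes will also experience, and PCR detects the plasmid whether or not its marker is expressed. Test it unmodified. Three cultures are reasonable, sampled at 0, 20 and 40 generations in the strain and medium that the classes will use.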